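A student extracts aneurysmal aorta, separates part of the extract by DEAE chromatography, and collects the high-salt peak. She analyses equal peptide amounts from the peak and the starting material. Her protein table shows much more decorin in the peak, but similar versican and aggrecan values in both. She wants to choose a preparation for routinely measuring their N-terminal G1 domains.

**What would a quick reading of the table get wrong?**

It would suggest that either preparation serves equally well. Whole-protein values can combine falling G1 with rising C-terminal G3 and appear unchanged. Proteolysis in aneurysms releases G1 fragments without glycosaminoglycan chains, and these leave the column before the high-salt peak. She should expect weaker G1 signals in that peak.

**Why does removing other proteins fail to compensate?**

The peak remains a complex mixture, with proteoglycans enriched only about threefold overall. Given equal loading and comparable response, peak/extract is approximately f/p, where f is the recovered fraction of molecules containing the peptide and p is the recovered fraction of total protein. If she kept 20% of the protein and 8% of G1, the ratio would be 0.4.

**What should she measure?**

She should use unfractionated material for total extractable G1. For chain-bearing forms, she should test both domains in the peak and report them separately. The G3 gain is uncertain, so she should check her own data by summing intensities in 50-residue bins and plotting log2(peak/extract) along each protein.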